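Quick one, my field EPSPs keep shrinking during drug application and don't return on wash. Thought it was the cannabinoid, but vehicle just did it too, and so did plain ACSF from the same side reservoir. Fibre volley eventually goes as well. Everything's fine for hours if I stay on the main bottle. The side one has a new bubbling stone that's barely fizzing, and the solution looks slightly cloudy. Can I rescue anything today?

Yes, you can probably save the rest of the day. That stone is almost certainly failing to gas the side reservoir. Without enough CO2, bicarbonate ACSF turns alkaline and calcium salts precipitate, which explains the cloudiness. The slice also goes short of oxygen, which takes out the EPSP first and the fibre volley later.

Discard the cloudy solution, including any drug made up in it, because even if bubbling clears it you can't trust the calcium or drug concentration. Swap in a stone that works, or use fine tubing with a few needle holes. If that barely fizzes too, look for a leak, a kink or the main bottle taking all the gas. Rinse the reservoir and line with dilute acid, such as 10 mM HCl, with the slice out, then flush well with water and ACSF. Refill from the main bottle and bubble vigorously for 10 to 15 minutes, checking that it stays clear at pH 7.3 to 7.4. A pH near 8 in the old solution would confirm the diagnosis.

Start with a fresh slice, since those in the holding chamber should be fine. One that lost its fibre volley and hasn't recovered after 20 to 30 minutes on good ACSF is finished, and I wouldn't use even a recovered one for data. Get a stable baseline, then run plain ACSF from the side reservoir for as long as a drug application. If it stays flat, carry on. If it still falls despite good gassing and pH, check that flow and temperature match the main line, then suspect contamination from the new stone or tubing. The quickest fallback is to add drug to a measured volume in the main bottle and bypass the side line altogether.

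Exclude every run that used the side reservoir since the stone was changed, including apparent cannabinoid effects, though the preceding baselines are still usable. When you repeat them, test with an antagonist, because real cannabinoid effects also wash out poorly.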